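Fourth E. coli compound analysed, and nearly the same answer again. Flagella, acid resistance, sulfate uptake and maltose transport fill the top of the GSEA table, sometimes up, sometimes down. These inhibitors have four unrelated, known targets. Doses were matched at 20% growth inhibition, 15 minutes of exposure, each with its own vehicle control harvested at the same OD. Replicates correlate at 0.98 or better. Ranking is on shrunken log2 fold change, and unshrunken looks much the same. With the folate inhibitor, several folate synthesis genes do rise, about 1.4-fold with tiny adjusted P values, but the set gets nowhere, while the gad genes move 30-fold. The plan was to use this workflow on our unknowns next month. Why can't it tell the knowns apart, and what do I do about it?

Fold change ranking rewards genes that swing widely under almost any disturbance (high transcriptional plasticity), and those four systems are classic examples. Folate genes have a narrow range, so 1.4-fold may be exceptional for them. Shrinkage only tames noisy estimates, and yours are precise.

Regress plasticity out before ranking. Using a compendium such as PRECISE-1K, fit each gene's standard deviation of TMM-normalised log2(RPKM + 1) against its mean by LOESS (span 0.7, degree 1). Plasticity is the residual plus the average fitted value.

For genes with adjusted P below 0.05, fit log10|log2 fold change| against log10(plasticity) (span 0.5, degree 1), separately for each direction. Rerun GSEA on 10^residual + 10^(mean fitted value), with the original sign. Absolute scores should no longer correlate with plasticity. Ranking on the Wald statistic is quicker, but may still favour gad. Either could work better, so report both.

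Check that this recovers your knowns, excluding related inhibitors from the reference. If it doesn't, try regulons as sets, or classify unknowns by similarity to a larger panel of known inhibitors, since some targets have little transcriptional feedback.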